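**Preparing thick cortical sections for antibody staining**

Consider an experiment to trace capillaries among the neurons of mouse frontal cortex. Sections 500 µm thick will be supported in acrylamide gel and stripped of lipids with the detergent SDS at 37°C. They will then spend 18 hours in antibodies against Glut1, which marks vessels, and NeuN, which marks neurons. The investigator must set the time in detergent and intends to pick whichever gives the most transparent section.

Choosing by transparency can yield a glassy section with a poorly labeled interior. In this mouse cortex preparation, both antibodies reach less deeply after three days of clearing than after two. NeuN does benefit from a second day, so two days is the appropriate first choice.

Published experience differs from lab to lab, and the choice should be verified locally. Clear matched sections for one, two and three days and for any customary time. Give them equal washes and the same 18-hour stain, and image their entire thickness with one set of microscope settings. Subtract background and compare two quantities: brightness, and the depth at which brightness declines to half its maximum. The second is insufficient alone, because weak binding also flattens the profile.

Retain a customary time that performs no worse. Otherwise, select the best shorter time that allows the center to be imaged. Where transparency requires more clearing, prolonged staining may or may not compensate. Try it on a spare section, adopt it if the center labels well, and otherwise use thinner sections.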